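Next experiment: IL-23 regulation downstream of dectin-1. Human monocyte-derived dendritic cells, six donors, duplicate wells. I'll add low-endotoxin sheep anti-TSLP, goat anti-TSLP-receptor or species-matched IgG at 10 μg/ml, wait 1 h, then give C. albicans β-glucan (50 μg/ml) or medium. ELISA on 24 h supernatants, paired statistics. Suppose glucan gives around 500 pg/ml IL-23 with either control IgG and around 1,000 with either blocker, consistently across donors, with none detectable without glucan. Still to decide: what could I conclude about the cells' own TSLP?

The obvious reading is that the cells' own TSLP restrains glucan-induced IL-23. Could the antibodies themselves be activating the cells? Endotoxin is low, matched IgG covers general Fc effects, and neither blocker induces IL-23 alone. Receptor cross-linking might still amplify a glucan response, but anti-TSLP binds a soluble ligand, and the trace of TSLP expected would form very little immune complex. Two different artefacts would have to produce the same doubling, whereas loss of TSLP signalling explains both directly. The first reading holds: TSLP made in these cultures acts through its receptor to dampen glucan-induced IL-23, roughly halving the amount at 24 h.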